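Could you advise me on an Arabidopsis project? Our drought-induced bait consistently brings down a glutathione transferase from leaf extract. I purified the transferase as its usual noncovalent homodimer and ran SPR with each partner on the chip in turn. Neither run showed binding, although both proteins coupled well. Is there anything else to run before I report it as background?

Yes, try a surface of single subunits. Your bait might bind a face that dimerization covers, and swapping partners never uncovers it. Lightly amine-couple a small amount of transferase and note the signal. Apply 10 mM glycine at pH 3 for 30–60 seconds, moving toward pH 2 only as needed. Back in buffer, confirm that half the signal remains, since otherwise a negative settles nothing. Then inject 0.05–25 µM bait. Reject the hit if this also fails. Nobody knows how often this rescues a hit, so check that any binding rises with dose and that unrelated proteins do not stick.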